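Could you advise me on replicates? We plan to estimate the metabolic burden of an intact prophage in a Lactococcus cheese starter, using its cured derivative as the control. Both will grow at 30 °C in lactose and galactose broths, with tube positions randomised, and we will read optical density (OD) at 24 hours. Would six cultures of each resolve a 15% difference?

That depends on what the difference measures. You are taking one late reading of a population that carries the means of its own destruction. Such a reading is growth minus loss, and replication cannot separate the two. If your prophage lyses cells overnight, you will overestimate its metabolic burden, however tight the error bars.

For Lactococcus this is only a suspicion. But E. coli K-12 carrying the O104:H4 outbreak Stx2a phage can keep pace with its parent in plain LB, then fall early in stationary phase to roughly 10-30% of the parent's final OD, apparently through spontaneous induction. Lysogens of another Stx2a phage, 933W, can release no detectable phage uninduced, so each phage needs its own check.

Before fixing the replicate number, run a full 24-hour pilot curve in both broths and calculate fractional loss, 1 − final/peak. In each broth, measure the phage-to-chromosome ratio by qPCR in the exponential starter and the final whole culture. Falling OD with a large rise in that ratio would support induction. If both hold steady, use the pilot's variance to size your endpoint experiment.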